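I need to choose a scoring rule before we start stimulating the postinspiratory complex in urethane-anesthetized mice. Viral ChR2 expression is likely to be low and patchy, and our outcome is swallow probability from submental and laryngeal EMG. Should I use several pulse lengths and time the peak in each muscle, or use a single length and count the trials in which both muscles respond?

Use several lengths and time the peaks. Animals like these can produce a reversed response involving both muscles, which the simpler rule would add to your swallow total.

Spread the pulses from 40 to 200 ms, and measure lag as the laryngeal peak time minus the submental peak time. In a swallow, the lag is positive and duration stays steady across that range. When the lag is negative and duration climbs with pulse length, exclude the response from the swallow count and report it on its own as ambiguous.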